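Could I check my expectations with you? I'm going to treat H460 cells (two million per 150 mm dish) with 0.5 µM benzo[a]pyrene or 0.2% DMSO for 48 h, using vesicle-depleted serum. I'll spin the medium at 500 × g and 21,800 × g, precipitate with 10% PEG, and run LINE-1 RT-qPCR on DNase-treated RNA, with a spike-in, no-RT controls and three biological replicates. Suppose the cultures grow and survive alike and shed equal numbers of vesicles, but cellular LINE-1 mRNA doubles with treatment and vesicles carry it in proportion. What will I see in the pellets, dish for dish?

My first expectation is about twice as much LINE-1 RNA in the treated pellets. You have the same number of cells shedding the same number of vesicles, and each vesicle carries twice as much on average, so the doubling should survive a dish-for-dish comparison.

What could spoil that? With LINE-1, I'd think first about DNA. The genome holds roughly half a million copies, mostly truncated, and PEG brings down cell-free DNA and chromatin along with vesicles. A large DNA background in both arms would squeeze the ratio towards one, while extra DNA from dying treated cells could inflate it. But your cultures survive alike, you're treating with DNase, and the no-RT wells measure exactly what remains. If they come up five or more cycles after the RT wells, DNA contributes about 3% or less, which can't meaningfully shift a twofold difference. The spins will remove some larger vesicles and precipitation won't recover everything, but both arms share those losses, and the spike-in corrects for recovery from the point where you add it.

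So I think the simple expectation holds. You should see roughly twofold more LINE-1 RNA per dish in the benzo[a]pyrene pellets than in the DMSO pellets. With efficient amplification, that is a Ct about one cycle earlier after spike-in normalisation, with some scatter among the three replicates.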